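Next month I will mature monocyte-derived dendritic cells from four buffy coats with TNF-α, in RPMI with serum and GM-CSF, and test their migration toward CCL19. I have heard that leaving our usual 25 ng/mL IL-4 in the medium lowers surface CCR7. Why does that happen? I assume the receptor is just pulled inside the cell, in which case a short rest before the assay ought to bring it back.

The cells actually make less CCR7, both as mRNA and as protein, so do not count on a brief rest to release a hidden store. At your dose, expect the surface level to end up at a third to a half of what it would otherwise be. Specific migration toward CCL19 drops by up to nearly half, probably as a result of that loss.

How IL-4 turns production down is unsettled. It may disrupt TNF-α signaling, or it may suppress the PGE₂ that the cells make themselves. Leaving it out works whichever is true.

The time to act is therefore the start of maturation. Use IL-4 for the five days of differentiation, then harvest the cells and get rid of that medium. A thorough RPMI wash is a reasonable safeguard, given that 1 ng/mL is enough to lower CCR7. Give all four preparations 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4, and take them straight into the migration assay.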